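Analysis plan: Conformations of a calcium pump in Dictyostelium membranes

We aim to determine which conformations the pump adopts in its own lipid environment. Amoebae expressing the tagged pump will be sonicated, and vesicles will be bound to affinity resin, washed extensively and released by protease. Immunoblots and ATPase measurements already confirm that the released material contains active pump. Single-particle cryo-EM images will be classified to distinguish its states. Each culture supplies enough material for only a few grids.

**Primary sample.** Classification will use vesicles further purified by size exclusion. Affinity capture alone can leave too little signal relative to noise for alignment, probably because small contaminants add diffuse background. Ultrafiltration is an unreliable remedy, as anything exceeding the cutoff accumulates with the vesicles.

Eluate will be concentrated to 0.5 ml, centrifuged at 10,000g for 2 minutes and applied to Superose 6 Increase 10/300 in cold elution buffer. The void peak, expected at 8.5–9 ml, will be concentrated to approximately 30 µl and vitrified without delay. The vesicles are expected to elute together, leaving smaller species behind in the column.

**Verification.** Because the benefit has little formal support and the contaminants are unidentified, some pre-column material will also be vitrified. Contrast, distribution and two-dimensional averages will be assessed at equivalent vesicle concentration and ice thickness.

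**Decision rules.** The column will be retained unless untreated eluate performs equally well in micrographs. Peak heights will not settle this, since vesicle scattering inflates absorbance. Low recovery will prompt examination of later fractions for small vesicles.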